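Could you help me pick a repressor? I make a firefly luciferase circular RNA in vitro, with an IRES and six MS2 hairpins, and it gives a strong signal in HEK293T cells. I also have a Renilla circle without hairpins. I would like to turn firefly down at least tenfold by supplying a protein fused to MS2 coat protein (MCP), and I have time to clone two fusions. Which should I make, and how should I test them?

Most people would try YTHDF2, a known circle-decay factor, and dismiss deadenylation and decapping proteins because circles have no ends. That discards very strong repressors. Make MCP fusions of CNOT7 and DCP1A, which can each remove over 90% of a synthetic circle's output. YTHDF2 removes under half on plasmid-derived circles, although the different format makes that gap approximate. Catalytic function is a poor guide, since inactive CNOT7 still represses and the decapping enzyme DCP2 cannot be assumed to.

Treat your circles with RNase R, check purity by electrophoresis, and supply each fusion as capped, tailed mRNA. Seed 20,000 cells per well of a 96-well plate. The next day, transfect 75 ng of effector mRNA and 12.5 ng of each circle. At 48 hours, divide firefly/Renilla with effector by firefly/Renilla with Flag-MCP, expecting about 0.1 or less.

The evidence comes from one luciferase system, so confirm it with your construct. Repression should require the hairpins and leave raw Renilla steady. Run junction-spanning RT-qPCR before calling the effect degradation.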